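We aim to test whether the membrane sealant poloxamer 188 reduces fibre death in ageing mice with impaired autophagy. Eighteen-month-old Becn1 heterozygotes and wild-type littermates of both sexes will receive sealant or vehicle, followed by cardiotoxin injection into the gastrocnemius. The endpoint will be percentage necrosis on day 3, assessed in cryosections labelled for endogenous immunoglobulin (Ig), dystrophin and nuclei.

The customary analysis treats all Ig-positive fibres as dead, but a permeable fibre may survive, so less leakage could be misread as less death. In young male Atg16L1 hypomorphs, unlike wild-types, the tibialis anterior shows widespread Ig and displaced dystrophin in normal-looking fibres outside the day-3 lesion. By day 6, the region is Ig-negative with dystrophin restored to the sarcolemma. This implies survival, although only through descriptive images of different animals. Its relevance to our genotype, age, muscle and female mice is undetermined, so we will check as follows.

1. We will survey complete day-3 sections from every arm. Ig-positive fibres will be designated leaky if their size and shape are normal, their nuclei peripheral and their surroundings free of infiltrate. Damaged fibres inside the infiltrated lesion will be designated necrotic. The endpoint depends chiefly on this distinction.

2. Internal dystrophin will not decide the designation, because both kinds of fibre can show it. A control without primary antibody will reveal any contribution from endogenous Ig.

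3. If leaky fibres occur, a blinded reader will score whole sections against thresholds from each arm's uninjured controls. Each class will be reported as its own percentage of total fibres. How accurately this divides them remains to be shown.

4. A further cohort will then be collected on day 6. In the corresponding region, full-sized fibres without Ig, bearing peripheral nuclei and sarcolemmal dystrophin, will be taken to support survival.

5. Small, centrally nucleated fibres will suggest replacement only where they exceed the level in uninjured mice of the same genotype and age, which may already carry some. Embryonic myosin staining will be used to confirm regeneration.

If no arm contains leaky fibres, we will test the sealant on the conventional count. Otherwise, we will omit them from the endpoint where their region is intact on day 6 and include them where it has been replaced.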